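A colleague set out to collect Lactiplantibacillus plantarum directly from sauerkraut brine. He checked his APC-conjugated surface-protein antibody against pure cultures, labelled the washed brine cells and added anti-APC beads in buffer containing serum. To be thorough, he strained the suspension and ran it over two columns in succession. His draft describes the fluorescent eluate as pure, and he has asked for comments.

The antibody controls are useful, but the purity claim is premature. Other brine organisms may be bound to L. plantarum itself. Small mixed clusters would probably pass the strainer, be retained on both columns and appear as ordinary APC-positive events.

I recommend repeating the isolation with an enzymatic release step. After the bead incubation, wash in separation buffer and take off the supernatant carefully, because the serum would suppress trypsin. Suspend the pellet in roughly 500 µL of 0.25% trypsin-EDTA and hold it at 37 °C for 15 minutes. Proceed to one conditioned column, three washes and elution outside the magnet.

He may worry about digesting his label. Brief exposure can separate adhering species while keeping both staining and bead capture, though experience with different antigens is thin. A parallel portion without enzyme will settle it. He should see fewer dark events in the treated eluate with similar target recovery, and should shorten the exposure if recovery falls. The word "pure" should wait for plating and sequencing.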